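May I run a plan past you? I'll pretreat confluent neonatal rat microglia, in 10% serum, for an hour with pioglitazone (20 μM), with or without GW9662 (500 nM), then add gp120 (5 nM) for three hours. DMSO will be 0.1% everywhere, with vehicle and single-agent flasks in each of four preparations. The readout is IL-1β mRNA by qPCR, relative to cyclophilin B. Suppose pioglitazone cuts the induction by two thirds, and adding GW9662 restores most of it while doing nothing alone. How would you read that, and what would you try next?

If I imagine this ending in a wrong conclusion despite clean controls, I first look at the pioglitazone dose. At 20 μM it can act outside PPARγ, including on mitochondria. But for that to explain most of the suppression, GW9662 would also have to reverse the off-target action, which is unlikely at 500 nM. The fortyfold excess of agonist doesn't trouble me, because GW9662 binds PPARγ covalently. Toxicity or a drifting cyclophilin B signal would likewise have to be large and reversed by the antagonist, which is implausible over four hours.

Next I wonder whether GW9662 could boost the gp120 response independently, making two opposing effects look like a rescue. An unstimulated flask wouldn't reveal that. It would need roughly a two- to threefold boost, though, which is a lot to expect from removing basal PPARγ activity for a few hours. I consider that unlikely, and one extra flask would check it.

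Finally, vehicle controls can't see endotoxin in the gp120. At 5 nM I would be adding roughly 0.6 μg/ml protein, so contamination approaching 1 EU/μg could stimulate microglia in serum, whereas a good low-endotoxin lot should contribute little. Nothing here suggests a bad lot, and it would change the identity of the stimulus while leaving the evidence for PPARγ intact.

I would read the result as pioglitazone suppressing gp120-induced IL-1β mRNA largely through PPARγ. The incomplete rescue could simply reflect incomplete antagonism. Next I would confirm it with PPARγ knockdown or rosiglitazone plus a pioglitazone dose series, including gp120 with GW9662 alone and checking the lot's endotoxin level. I would then test NF-κB activity as the likely route and measure IL-1β protein later, including cell lysates, since secretion may need a second signal.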